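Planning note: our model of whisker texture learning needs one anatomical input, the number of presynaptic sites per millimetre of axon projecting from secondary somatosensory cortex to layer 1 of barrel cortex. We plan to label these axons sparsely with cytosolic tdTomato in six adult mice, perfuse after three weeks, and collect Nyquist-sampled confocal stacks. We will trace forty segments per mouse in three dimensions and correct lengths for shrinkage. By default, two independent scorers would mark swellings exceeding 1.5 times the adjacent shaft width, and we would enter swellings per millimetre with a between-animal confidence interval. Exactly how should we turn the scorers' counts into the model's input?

We want presynaptic sites per millimetre, and we are measuring swellings per millimetre, so let's take the denominator first. Tracing in three dimensions avoids foreshortening, shrinkage is corrected, and sparse labelling limits confusion between crossing axons. Six mice give us a reasonable interval as long as we treat the animal as the unit.

The numerator is harder. A cytosolic fill reports axonal volume, and a swelling may hold a mitochondrion or reflect fixation beading without making a synapse. Conversely, cortical axons make some synapses with little or no enlargement, and one bouton can carry more than one active zone. Results are mixed across labs on how often such mismatches occur. Many shafts are also thinner than the confocal resolution limit, so our 1.5-fold criterion compares a swelling with a width set largely by the optics. Nyquist sampling records that blur faithfully but does not remove it.

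Could these errors cancel? They have opposite signs, but nothing makes them equal. Two scorers could agree perfectly while missing the same synapses, and a bias shared by every mouse would never appear in our interval. We might tolerate that in a comparison between similar groups, but here the absolute number goes straight into the model.

We therefore need a conversion measured on these axons. In a random subset of scored segments from several of the mice, we can use correlated volume electron microscopy to count active zones with vesicle clusters and an apposed postsynaptic density. We must examine each segment's whole length, since inspecting only swellings would hide the missed sites. Total sites divided by the scorers' mean swelling count on those same segments gives the factor.

Entering raw swelling density risks a systematic error of unknown size and direction. We should average the two scorers' totals for each mouse, divide by its total corrected length, and multiply by the measured factor. The model then receives the mean across six mice, with an interval that includes both between-animal and calibration uncertainty.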